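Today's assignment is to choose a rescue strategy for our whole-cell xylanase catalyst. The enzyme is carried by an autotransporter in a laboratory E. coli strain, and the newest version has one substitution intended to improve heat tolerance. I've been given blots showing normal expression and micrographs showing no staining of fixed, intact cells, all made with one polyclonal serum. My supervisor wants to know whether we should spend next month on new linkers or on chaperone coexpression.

First I must find out whether export needs rescuing at all. I'll expose intact, unfixed cells to proteinase K just long enough to remove the parent enzyme while sparing a protease-sensitive periplasmic marker, then stop digestion and blot beside untreated cells. If the variant disappears too, it was outside, and I'll confirm with a distant tag. The micrographs cannot settle this, because one substitution may conceal a functional, exported protein's epitopes until it is denatured. That possibility is thinly documented, but checking could save us the whole month.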